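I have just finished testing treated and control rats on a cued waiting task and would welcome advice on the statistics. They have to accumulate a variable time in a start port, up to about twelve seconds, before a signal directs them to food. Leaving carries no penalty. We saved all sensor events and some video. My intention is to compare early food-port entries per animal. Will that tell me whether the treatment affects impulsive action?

It will answer part of the question. Rats often pull out early and go straight back without reaching the food port. This takes less effort than a full response, happens several times as often, and can differ between groups whose early entries look alike. I would proceed as follows.

1. Sort all withdrawals before the signal into quick returns and early food-port entries. Treat both as main impulsivity outcomes.

2. With group labels hidden, inspect withdrawal durations and trim sensor chatter and lengthy absences. Consult your video, because harsh filtering deletes real responses.

3. Drop any correction trials, then calculate each rat's events per trial, counting repeats within a trial.

4. Choose a boundary between short and long waits, such as four seconds, before unblinding. Test treatment, wait length and their interaction, allowing for sex and repeated measures. Long waits are the likeliest to expose a difference.

5. Present both measures, and check that a few rats do not dominate either.

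Quick returns might also reflect hyperactivity, so measure locomotion independently if you need to distinguish the two.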